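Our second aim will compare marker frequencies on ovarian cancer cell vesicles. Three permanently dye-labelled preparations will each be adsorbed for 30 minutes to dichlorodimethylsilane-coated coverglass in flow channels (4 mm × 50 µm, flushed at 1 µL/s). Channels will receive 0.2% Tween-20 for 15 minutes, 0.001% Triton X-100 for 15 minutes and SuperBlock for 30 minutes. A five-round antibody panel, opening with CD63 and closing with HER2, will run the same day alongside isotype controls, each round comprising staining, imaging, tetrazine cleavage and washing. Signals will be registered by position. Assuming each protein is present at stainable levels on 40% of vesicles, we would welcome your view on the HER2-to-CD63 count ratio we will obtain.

With each protein stainable on 40% of vesicles, the expected HER2-to-CD63 count ratio is about 1.

Because HER2 is read four rounds after CD63, progressive loss of vesicles from the glass could lower that ratio. The washes are gentle, however. A flow of 1 µL/s through this channel gives a wall shear stress of roughly 0.6 Pa, or about 0.05 pN of drag on a 100 nm vesicle, which is very small against multipoint adhesion to hydrophobic glass. The Triton is more than tenfold below its critical micelle concentration, and both detergent treatments precede the first image, so anything they remove is missing from both counts. Tetrazine cleavage is mild and selective, and should leave HER2 epitopes intact over a day. The permanent dye also shows which registered vesicles remain in round five, so an occasional detached vesicle need not be scored as HER2-negative.

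The staining order should therefore have little effect. Expect a ratio close to 1 in all three preparations, with each marker on about 40% of tracked vesicles.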